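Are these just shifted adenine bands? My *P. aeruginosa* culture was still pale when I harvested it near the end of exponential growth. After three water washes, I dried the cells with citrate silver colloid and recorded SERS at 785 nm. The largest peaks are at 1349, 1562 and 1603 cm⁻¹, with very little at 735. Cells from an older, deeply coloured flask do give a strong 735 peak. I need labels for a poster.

Labelling them adenine would probably misidentify your main contributor, because that pattern suggests pyocyanin. Drying seems to release cell contents, so even a normally secreted pigment can dominate after washing. Its signal can peak in late exponential phase and fade while the broth keeps gaining colour.

Run pyocyanin and nucleobase standards on your colloid and compare entire patterns. Then check the filtered final wash and supernatant from an undried cell and colloid mixture. Bands found only after drying cells support release. This timing is thinly documented, so confirm it with density-matched harvests at roughly 3, 6 and 24 hours.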